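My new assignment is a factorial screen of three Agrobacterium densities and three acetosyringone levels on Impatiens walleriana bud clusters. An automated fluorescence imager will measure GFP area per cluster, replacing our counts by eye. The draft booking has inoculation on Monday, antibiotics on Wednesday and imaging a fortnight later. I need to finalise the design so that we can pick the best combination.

With antibiotics arriving on day two, all nine treatments could read as background, however sensitive the camera is. This tissue needs six or seven days of co-culture to transform well. I will therefore give every combination six days, on agar-free filter paper moistened with only about 40 µL of medium per 100 mm dish. Keeping it that dry curbs bacterial growth for up to ten days, which buys the time. Because the timing is only lightly documented, I will add three-day and seven-day reference dishes and watch the densest inoculum for overgrowth.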